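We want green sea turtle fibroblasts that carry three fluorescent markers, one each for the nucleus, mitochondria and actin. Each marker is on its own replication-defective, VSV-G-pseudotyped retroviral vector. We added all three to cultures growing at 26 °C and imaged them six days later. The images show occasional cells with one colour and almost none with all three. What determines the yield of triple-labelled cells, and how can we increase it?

Begin with one cell. Let p be the probability that it acquires and expresses a given vector. If k vectors act independently with equal efficiency, their probabilities multiply, so N cells yield N × pᵏ complete recipients. Rare single labels therefore imply extremely rare triple labels, and doubling p multiplies the triple yield by eight.

Next, consider what sets p. A vector must enter, copy its RNA into DNA and integrate. Its machinery comes from a mammalian virus, whereas 26 °C was chosen to suit the turtle. Delivery is poor at that temperature, plausibly because the vector's enzymes work badly, though the mechanism remains unproven.

Now compare the durations. The cells need suitable growth conditions for months, but the vector needs favourable conditions only briefly, since an integrated gene is inherited. Sea turtle fibroblasts can tolerate a night at 37 °C. It follows that the two temperatures should be set independently:

1. Grow cells at 26 °C to about 40% confluence in six-well plates.
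2. Under biosafety level 2 conditions, give each well 2 mL of equal parts filtered supernatant and complete medium, with 4–8 µg/mL polybrene.
3. Hold at 37 °C in humidified 5% CO₂ for 12–20 hours.
4. Exchange the inoculum for 2 mL of fresh medium and resume culture at 26 °C.
5. Count labelled cells at three days and at five to seven days, allowing for slow division.

If p reaches about one third, then p³ is 1/27, or a few cells per hundred. Plate accordingly.

That value of p rests on thin evidence from a single species, so measure yours first. Apply one EGFP batch at a fixed dose and duration to replicate wells at 26, 30 and 37 °C, with vector-free wells with and without polybrene at each. Select whichever gives the most fluorescent cells that divide again. Finally, confirm all three proteins and compare karyotype and morphology with the parental culture.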